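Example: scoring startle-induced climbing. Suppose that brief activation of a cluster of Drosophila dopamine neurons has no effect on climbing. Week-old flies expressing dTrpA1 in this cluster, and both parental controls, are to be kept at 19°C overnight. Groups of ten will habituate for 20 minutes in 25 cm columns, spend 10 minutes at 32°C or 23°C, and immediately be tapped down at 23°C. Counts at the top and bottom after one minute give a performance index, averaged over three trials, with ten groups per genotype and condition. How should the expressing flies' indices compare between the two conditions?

The expressing flies should have about the same performance index after 32°C as after 23°C, within the ordinary scatter between groups.

The dTrpA1 channel opens at temperatures above roughly 25 to 27°C. It stays essentially closed overnight at 19°C and in the 23°C condition, while at 32°C it depolarises the neurons and makes them fire. The two conditions therefore compare flies whose cluster has just been activated with flies whose cluster has not. If that activation has no effect on climbing, both sets should run upward equally well after the tap.

One might wonder whether the warmth itself would change climbing. Flies do move more when warm, and severe or prolonged heat impairs them. However, ten minutes at 32°C is a mild exposure, well short of the roughly 37°C used for a standard heat shock or the higher temperatures that knock flies down. Both sets are also tested at 23°C, and an animal weighing about a milligram follows the surrounding air temperature within seconds. Any leftover arousal should be small beside the startle of being tapped down. In addition, both parental controls receive the same warming without expressing the channel in the cluster, so a general effect of heat would appear in them too and would not be mistaken for an effect of the neurons.

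For the analysis, each group of ten flies supplies one value, the mean of its three trials, giving ten values per genotype and condition. A usual index is ½ × (total + top − bottom)/total, which runs from 0 when all flies stay at the bottom to 1 when all reach the top. Healthy week-old flies should score high. The expected result is a difference near zero between 32°C and 23°C in the expressing flies, matching that in both parental controls, with no interaction between genotype and temperature.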